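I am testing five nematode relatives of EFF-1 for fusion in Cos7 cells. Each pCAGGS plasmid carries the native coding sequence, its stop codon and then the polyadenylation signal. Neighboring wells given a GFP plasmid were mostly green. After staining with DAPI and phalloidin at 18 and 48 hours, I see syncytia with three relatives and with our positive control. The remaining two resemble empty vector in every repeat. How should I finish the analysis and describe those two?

You can report those two as showing no detectable fusion in Cos7 cells under your conditions.

A negative needs retesting in a new construct when the candidate was tagged or shared its transcript with a downstream IRES-GFP, because either arrangement can hide weak activity. Your coding sequences are unmodified and expressed alone, and the GFP was in other wells. These are already the right plasmids for judging activity, so carry on with the analysis.

1. Confirm that the positive control fused in each repeat you include. Use the matching empty-vector wells to establish the background of multinucleated cells.
2. Code the images so that you score them blind. Identify syncytia as multiple nuclei within one continuous actin outline, applying the same minimum number of nuclei throughout.
3. Count syncytia over equal areas for every construct, keeping the two time points separate.
4. For each active protein, measure at least 30 syncytia across four wells. Take two measurements across each one and calculate its diameter as (first measurement + second measurement) / 2.
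5. Compare diameters at a matched time with a Kruskal-Wallis test, followed by Dunn's test for pairwise differences. Grade activity using both frequency and size.
6. List the two negatives with the cell line, vector, scoring times and control outcomes. They have no syncytia above background to size, so leave them out of the diameter comparison.
7. If you want to explain the negatives, investigate whether the proteins are made and reach the cell surface. Should that require tags, remember that a tag can itself alter abundance or location, and keep the present plasmids as your reference for activity.

Keep the conclusion tied to this assay. A protein that does not fuse Cos7 cells could still function in the worm, where the temperature, membranes and available partners differ.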